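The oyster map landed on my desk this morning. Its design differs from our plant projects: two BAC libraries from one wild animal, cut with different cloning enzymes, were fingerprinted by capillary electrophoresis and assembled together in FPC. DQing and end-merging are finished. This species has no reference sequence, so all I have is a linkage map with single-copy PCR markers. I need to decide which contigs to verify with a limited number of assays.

Checking only weak merges would overlook false joins made at the outset. Strong band sharing carries those through the DQer, and often through stricter rebuilds, with their questionable (Q) clones still aboard. I'll therefore sort by Q clones over total clones and start above about 20%, typing several clones from each part. The markers decide: I'll split when at least two clones belong to one linkage group and two others to another. Evidence for this shortcut is sparse and mixed between labs, so I'll also type random low-Q contigs and compare hit rates.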